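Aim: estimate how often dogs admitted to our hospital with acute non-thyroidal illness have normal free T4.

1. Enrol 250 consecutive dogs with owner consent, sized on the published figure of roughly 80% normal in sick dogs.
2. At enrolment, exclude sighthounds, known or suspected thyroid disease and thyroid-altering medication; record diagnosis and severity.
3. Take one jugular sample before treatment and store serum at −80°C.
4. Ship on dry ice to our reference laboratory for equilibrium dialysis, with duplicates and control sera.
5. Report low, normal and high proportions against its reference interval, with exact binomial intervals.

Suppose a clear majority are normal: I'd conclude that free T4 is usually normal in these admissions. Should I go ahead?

Free T4 is a tiny fraction of the total, so anything that disturbs protein binding could move a dog between categories. Heparin is an obvious candidate, because it releases lipases that go on generating fatty acids in the tube, displacing T4 and making low values look normal. You are collecting serum by jugular sampling before treatment, so exposure through hospital flushes or therapy should not arise. The same timing avoids dilution by fluids and displacement by newly given drugs, while your exclusions cover prior medication.

Warm storage or transport can also generate fatty acids and raise measured free T4, but −80°C storage and dry ice largely prevent this. Carbon dioxide from dry ice can enter tubes and acidify serum, and T4 binding depends on pH. However, dialysis is performed against buffer at controlled pH and temperature, so I wouldn't expect a meaningful lasting effect. Dialysis also separates the hormone from binding proteins and autoantibodies that can mislead direct immunoassays.

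On the population side, excluding sighthounds removes a group whose naturally low values would be misclassified. A few dogs with unrecognised hypothyroidism may remain, but probably too few to change the answer. Severe illness does lower free T4, so your proportion will depend on case mix. Consecutive enrolment captures that mix, and recording diagnosis and severity lets others interpret it. A single sample cannot describe later changes in hospital, but your question concerns admission.

With 250 dogs and about 80% normal, the 95% interval would be roughly five percentage points either way. The published figure only sets the sample size, and even at 50% the interval would widen to only about six points.

I would go ahead as planned. I am confident that the risk of a spurious majority is low, and a clear majority would support your conclusion for eligible dogs at admission to your hospital.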